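Replacing thymine with uracil is meant to reveal whether a protein recognises one methyl group on DNA. But the protein may bind almost as tightly without a methyl it normally uses, probably because the complex settles into another favourable shape.

Mutating the adhesion protein vinculin is meant to open it, so that it forms droplets with talin. The familiar mutant forms none, because only one of its two internal clasps is loosened. Each experiment makes something important look irrelevant, because something else preserves the outcome.

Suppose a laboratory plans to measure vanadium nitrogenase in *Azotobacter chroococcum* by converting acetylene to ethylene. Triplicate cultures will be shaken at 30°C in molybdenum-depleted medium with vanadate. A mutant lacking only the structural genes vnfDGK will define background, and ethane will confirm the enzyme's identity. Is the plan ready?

This design also equates a part's importance with what disappears on its removal, an underestimate whenever another part takes over. The possible second clasp is NifDK, the molybdenum nitrogenase protein, whose activity would be subtracted as background.

In the related *A. vinelandii*, cells lacking both alternative nitrogenases accumulate NifDK, plausibly bearing vanadium cofactor, and can match parental ethylene output and its 0.6% ethane. Ethane there cannot identify the protein. Whether *A. chroococcum* does likewise is untested, so run a pilot first. Compare the mutant with cell-free blanks, blot for NifDK, and delete nifDK alone and together with vnfDGK. If NifDK supplies the remaining activity, the combined deletion should abolish it.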